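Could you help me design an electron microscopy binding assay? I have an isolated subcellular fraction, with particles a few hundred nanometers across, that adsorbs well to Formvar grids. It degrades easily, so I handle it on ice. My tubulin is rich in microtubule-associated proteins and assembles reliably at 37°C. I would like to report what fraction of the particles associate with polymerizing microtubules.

Most people would start by blocking the grids on ice and then warming them with tubulin. Unfortunately, cold-blocked Formvar can retain microtubules by itself, and any that lie against a particle get counted as bound. The essential addition is a second block at the assay temperature. Warming may expose unblocked sites, which prewarming in plain buffer would leave uncovered.

1. Let the particles adsorb on ice for 10–15 minutes.
2. Still on ice, block for 10 minutes in 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, with 1:100 protease inhibitor cocktail. Follow with 3 minutes in 5% bovine serum albumin in that saline.
3. Rinse with cold 80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA.
4. **Repeat the serum block, inhibitors included, for 15 minutes at 37°C.** Rinse briefly.
5. Float grids on cold 2 mg/mL tubulin with 1 mM GTP and 5% glycerol, then incubate in a humid 37°C chamber for about 5 minutes.
6. Fix in 1% glutaraldehyde for 5 minutes at room temperature, rinse, and negatively stain.

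Before scoring, count microtubules in random fields on particle-free grids given no block, the cold block, or both blocks. Unblocked grids confirm assembly, and doubly blocked grids should be almost empty. Otherwise, lengthen the warm block and test again. This check matters because the support is mainly qualitative, from one assay system, and the mechanism is unproven.

Estimate the remaining chance contacts with size-matched latex beads blocked identically. Examine tubulin alone for mesh-like particles resembling yours, and set a size cutoff from them, starting near 200 nm. Check your fraction with GTP alone for damage too. A contact fraction above that of the beads supports association, although it cannot separate capture from nucleation.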